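Run the standard Listeria typing PCR twice, get the bands for serotype 1/2b twice, and you might think the matter closed. But some strains of other serotypes have gained or lost marker genes and give exactly those bands. Repetition reproduces the mistake. Exposing it takes different evidence, such as antibody typing.

Whenever outsiders can carry a group's badge, agreement between results needn't establish identity. Now to flies.

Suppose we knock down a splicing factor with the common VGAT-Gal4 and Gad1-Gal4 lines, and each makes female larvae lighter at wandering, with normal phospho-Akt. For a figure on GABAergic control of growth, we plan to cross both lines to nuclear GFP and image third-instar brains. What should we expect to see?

The drivers are our bands, and "GABAergic" is the serotype we've read from them. That tells us to look for outsiders, though only anatomy can say which. Expect two different patterns, each only partly GABA-positive. VGAT-Gal4 will include the insulin-producing cells, or IPCs, seven growth-regulating neurons per hemisphere. Gad1-Gal4 won't. Our matching weights could come from different neurons.

So stain those brains for GABA and Ilp2. Try the knockdown with Ilp2-Gal4 despite the phospho-Akt, because IPCs seem able to affect size independently of insulin-like peptides. Then remove them from the VGAT-Gal4 pattern using Ilp2-LexA and LexAop-Gal80, and confirm that their GFP disappears. Against matched controls, full recovery of weight would implicate IPCs, partial recovery would suggest several sites, and none would point elsewhere.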